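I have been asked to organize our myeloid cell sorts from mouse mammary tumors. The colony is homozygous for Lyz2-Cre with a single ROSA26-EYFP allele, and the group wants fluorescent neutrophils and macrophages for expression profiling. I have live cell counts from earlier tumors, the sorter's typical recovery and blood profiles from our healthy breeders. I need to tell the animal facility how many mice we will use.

My estimate hangs on the fraction of cells that glow inside the tumor, and the breeders' blood cannot tell me that. Using it could inflate my neutrophil yield three- to fourfold, despite the two Cre copies. I will pencil in 0.2 for neutrophils and 0.5 for macrophages, as I would for monocytes and CD11b+ dendritic cells.

Not every lab sees such a drop, so I need a pilot at our harvest endpoint. I will identify each population by surface markers, then read its EYFP-positive fraction against a Cre-negative tumor bearer. I will take blood and lung too. Lung neutrophils should label better, and almost uniformly positive alveolar macrophages would tell me the strain works.

With the pilot fractions, yield per mouse is live target cells × labeled fraction × sort recovery. Cells needed divided by yield, rounded up, gives mice per replicate.

I should also ask whether the group wants a profile of all tumor neutrophils. If so, I will sort on surface markers alone, since the fluorescent minority may be atypical.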